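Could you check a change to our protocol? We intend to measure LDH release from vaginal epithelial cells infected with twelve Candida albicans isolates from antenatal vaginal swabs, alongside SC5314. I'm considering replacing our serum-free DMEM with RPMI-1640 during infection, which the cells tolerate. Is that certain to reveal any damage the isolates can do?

No. RPMI is a sensible first choice, but its advantage for damage is unproven. Vaginal isolates can filament badly in shaken, serum-free DMEM, and they may look harmless in DMEM infections while SC5314 performs well. Most form filaments in buffered RPMI.

Use serum-free, phenol red-free RPMI, one yeast per 100 cells and a 24-hour LDH reading. First run four isolates and SC5314 in both media, adding a higher dose and each medium's uninfected and lysis controls. Adopt RPMI if it detects the isolates. If neither medium does, try a longer infection.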